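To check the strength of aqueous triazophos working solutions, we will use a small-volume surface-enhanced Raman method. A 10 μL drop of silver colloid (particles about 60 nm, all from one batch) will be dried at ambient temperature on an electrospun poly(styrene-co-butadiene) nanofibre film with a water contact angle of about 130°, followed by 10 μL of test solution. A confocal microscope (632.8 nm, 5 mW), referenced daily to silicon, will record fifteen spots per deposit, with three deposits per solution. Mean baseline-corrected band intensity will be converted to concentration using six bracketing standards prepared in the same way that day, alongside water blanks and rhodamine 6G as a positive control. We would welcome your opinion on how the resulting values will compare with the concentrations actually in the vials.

The values should agree with the concentrations in the vials, with no substantial systematic bias and with the moderate scatter usual for this technique. As a rough estimate, expect agreement within 10 to 20% for solutions in the responsive part of the calibration curve.

The main thing to weigh is whether drying leaves silver and triazophos so unevenly distributed that the result depends on where the laser lands. Individual spots will certainly differ. To distort the final value, however, that variation would have to survive averaging or affect samples differently from standards, and neither is likely here. At a contact angle of about 130°, the drop has a small footprint and dries to a compact deposit, which limits ring formation. Each solution is represented by 45 spectra from three deposits, so spot variation is largely averaged and differences between deposits are visible. The standards also dry on the same film, with the same colloid batch, on the same day, so any recurring deposition pattern is built into the calibration.

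The remaining design supports this. Six bracketing standards define the response, including any curvature, without extrapolation. Aqueous working solutions match the standards in matrix, the silicon reference keeps the band position consistent, and the blanks and rhodamine 6G reveal background signal or an inactive substrate.

The method is suitable as described. Report each concentration as the mean of its three deposits with their standard deviation.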